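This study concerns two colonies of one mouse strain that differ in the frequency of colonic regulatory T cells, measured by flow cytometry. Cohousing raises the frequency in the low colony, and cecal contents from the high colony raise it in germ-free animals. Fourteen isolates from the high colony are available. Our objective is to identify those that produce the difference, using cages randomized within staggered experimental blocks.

**Recipients.** All screening animals will come from the high colony, after an antibiotic has abolished their elevated frequency. Cohousing and cecal transfer move many species together, so their success does not establish that low-colony or germ-free mice hold the partners an individual isolate may require.

**Prerequisite.** A pilot must show candidate depletion, survival of part of the community, and suppression lasting until tissue collection. If no drug gives lasting suppression, we will test pools and leave-one-out mixtures in low-colony mice.

**Groups.** After withdrawal, each test group will receive one isolate daily for eight days. Every block will include untreated and antibiotic-only high-colony controls given saline, plus treated groups given the pooled isolates or an unrelated commensal.

**Analysis.** Each isolate will be compared with antibiotic-only controls, accounting for cage and block. We will report (isolate − antibiotic-only) / (untreated − antibiotic-only), using mean cell frequencies.

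**Interpretation.** Subsequent failure in germ-free mice will suggest dependence on context without cancelling a hit. Evidence for this design is narrow, so the pooled group will check that restoration is achievable here.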